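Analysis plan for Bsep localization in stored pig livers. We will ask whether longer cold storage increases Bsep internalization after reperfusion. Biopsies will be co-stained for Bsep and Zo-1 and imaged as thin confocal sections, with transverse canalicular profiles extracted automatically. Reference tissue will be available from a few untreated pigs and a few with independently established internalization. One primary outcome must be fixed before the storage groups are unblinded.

A quick result based on the canalicular center could report preserved localization where Bsep has in fact moved. In duct-ligated rats, center/junction misses internalization, and center/cytoplasm shows it less clearly than junction/cytoplasm. Central readings may confound open lumen with microvilli that have lost transporter. Since our species and trigger differ, we will choose the outcome using the reference tissue.

Profiles will cross straight, unbranched canaliculi and be filtered on Zo-1 only. Those passing will be ranked with equal weight on peak symmetry and valley depth, and the leading 20–30 per image will be retained.

Our first candidate will be M/(N + F). M is Bsep within a 0.5 µm window on each Zo-1 peak, N is Bsep within 0.5 µm windows of cytoplasm close to the membrane, and F is Bsep within deeper 1 µm windows. Both sides will be summed and the center excluded. Center/cytoplasm and whole-profile variance will be computed from identical profiles.

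The measure that best separates the reference groups, with untreated pigs agreeing, will be locked as the primary outcome.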